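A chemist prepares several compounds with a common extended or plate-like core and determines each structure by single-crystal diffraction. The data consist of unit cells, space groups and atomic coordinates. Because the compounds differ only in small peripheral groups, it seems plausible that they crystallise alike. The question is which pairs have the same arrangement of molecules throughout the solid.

Begin with periodicity. If a crystal repeats in three dimensions, a subset containing every second molecule can do so too. XPac seeks shared periodic arrangements, so that subset can earn a 3-D result while the remainder differs. Its dissimilarity index ignores the remainder. The first requirement follows: run XPac on equivalent core atoms and verify that the shared construct omits no molecule.

Next consider proximity. Mercury's Crystal Packing Similarity overlays a finite group of neighbours, which reveals skipped molecules. Yet rods and plates can crowd all 15 default positions into a single double layer, leaving its stacking untested. Hence the second requirement: overlay 20 to 30 molecules, allowing molecular differences and starting from 20% distance and 20° angle tolerances. That range is only a practical guide, so view the cluster and expand it if it remains inside the double layer.

Each test covers the other's blind spot. Therefore:

Isostructural = 3-D construct containing all molecules AND complete overlay of the larger cluster.

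When only one condition holds, report the common subset or layer and explain how the rest differs.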